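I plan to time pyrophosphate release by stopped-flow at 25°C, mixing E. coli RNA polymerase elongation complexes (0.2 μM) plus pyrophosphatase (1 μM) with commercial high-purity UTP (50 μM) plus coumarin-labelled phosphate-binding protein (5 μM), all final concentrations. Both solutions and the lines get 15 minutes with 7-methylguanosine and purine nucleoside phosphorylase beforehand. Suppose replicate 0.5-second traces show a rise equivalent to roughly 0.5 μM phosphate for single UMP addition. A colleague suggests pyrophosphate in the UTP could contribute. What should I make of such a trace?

Let's trace where the phosphate can come from. Each active complex adds one UMP and releases one pyrophosphate, which pyrophosphatase splits into two phosphates. Your 0.2 μM complexes can therefore supply at most 0.4 μM, and less if some are inactive. A rise of 0.5 μM is close enough to look convincing, given calibration error, but is already above that ceiling.

Now follow any pyrophosphate in the UTP. The phosphorylase mop removes free phosphate but leaves pyrophosphate untouched, and the sensor barely responds to it. Because the pyrophosphatase is in the other syringe, this contaminant survives the 15 minutes unseen. It first meets the enzyme at mixing, just as transcription starts, and generates phosphate within your recording window. Only 0.5% contamination of 50 μM UTP gives 0.25 μM pyrophosphate, enough for your entire signal. Even 0.1% gives a quarter of the maximum genuine signal. Such levels are quite plausible in high-purity nucleotide, whose HPLC purity is usually measured by UV absorbance and misses pyrophosphate.

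Timing won't reliably separate the sources, since 1 μM pyrophosphatase can clear the contaminant on a timescale overlapping nucleotide addition. The mop could also remove some signal, but at usual mop levels the sensor captures phosphate much faster, so that loss should be small over half a second.

Your colleague is probably right: the trace is likely to mix genuine release with substantial contaminant hydrolysis, and I would not assign its rate to pyrophosphate release. Shoot the same UTP and sensor against pyrophosphatase without elongation complexes to measure that contribution. Then add pyrophosphatase to the UTP syringe during the mop incubation, so the contaminant is hydrolysed and removed beforehand. Once that blank is flat, expect a rise of no more than 0.4 μM, and check that its rate is unchanged with more pyrophosphatase. That rate will cover all the steps up to and including release.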